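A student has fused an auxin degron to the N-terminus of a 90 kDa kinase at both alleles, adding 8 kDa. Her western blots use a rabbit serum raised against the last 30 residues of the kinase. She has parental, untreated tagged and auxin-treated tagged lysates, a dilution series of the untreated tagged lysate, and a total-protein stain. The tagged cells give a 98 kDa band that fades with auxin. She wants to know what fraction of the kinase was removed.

Begin with how a band forms. Within the linear range, its background-subtracted intensity is I = k × L × c, where L is the amount of lysate loaded, c is the kinase's abundance in it, and k is the signal produced per unit of kinase. Dividing by loading gives S = k × c.

A blank lane can therefore mean that either c or k is near zero. The latter can happen when a tag is fused to the very end that a serum was raised against, destroying its epitopes. Here the degron is at the N-terminus and the serum binds the untouched C-terminus. The 98 kDa band confirms that the fusion gives a signal, so the ordinary calculation holds.

Both tagged samples contain the same fusion on the same membrane, so k cancels:

S(auxin) / S(untreated) = c(auxin) / c(untreated).

The fraction removed is then 1 − S(auxin) / S(untreated).

She should measure both bands, check that they fall within the linear part of her dilution series, normalise to total protein and report that fraction.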